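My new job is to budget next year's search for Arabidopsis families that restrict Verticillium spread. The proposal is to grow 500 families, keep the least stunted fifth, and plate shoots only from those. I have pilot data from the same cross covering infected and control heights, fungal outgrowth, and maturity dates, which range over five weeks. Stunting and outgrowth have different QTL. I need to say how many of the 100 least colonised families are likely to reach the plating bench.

Independence would give me twenty, but different QTL do not guarantee independence. If slow families are both more stunted and less colonised, the height cut will preferentially discard what we want. I need to work out that connection before costing anything.

1. I will define D as days to maturity in controls, because infection accelerates slow families disproportionately. H is mean infected height divided by mean control height, which allows for inherited dwarfing.

2. I will confirm that outgrowth, C, was scored at a common stage such as first ripe fruit, since shoot invasion starts around flowering. Plating suits our aim because it detects light colonisation better than quantitative PCR.

3. The decisive calculation is r(H,D) × r(C,D). Two moderately negative values would give roughly +0.3, meaning that taller survivors tend to carry more fungus.

4. I will compare this with the observed r(H,C), dividing observed minus predicted by √[(1 − r(H,D)²)(1 − r(C,D)²)] to get the partial correlation. Bootstrapping families gives its interval. If it is near zero, even choosing tall plants within maturity groups would do little to find resistance.

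5. I will apply the proposed cut to the pilot families, find what fraction of the least colonised fifth survives, and scale up. With roughly normal traits correlated at +0.3, I would expect only about ten of our hundred, half as many as a random pick.

6. That direction is not established across crosses or isolates, and stunting is sensitive to season. I will budget for another season with shared reference lines, analysed separately.

7. We should map and select each trait separately, comparing its loci with those for D. Overlap could mean linkage or pleiotropy. If H gives no repeatable loci, we can map infected height without genetic dwarfs and check that those loci are absent in controls.

If the pilot confirms the positive trend, I will recommend dropping the height cut, even if we must grow fewer families to afford the plates.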